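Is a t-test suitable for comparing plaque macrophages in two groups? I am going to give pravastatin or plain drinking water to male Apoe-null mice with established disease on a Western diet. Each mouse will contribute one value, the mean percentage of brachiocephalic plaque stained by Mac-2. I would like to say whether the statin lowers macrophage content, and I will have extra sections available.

A quick test on those values could have you reporting "no effect on macrophages" when CD68-positive cells had actually declined. Most CD68-positive cells in advanced plaques of this model are Mac-2-negative, and pravastatin shrinks that very population. Your stain cannot see it change.

For illustration, 200 cells with a quarter staining and 100 cells with half staining both yield 50. No statistical test can recover the difference from that number.

Use your extra sections, three to five per mouse, for a CD68 and Mac-2 double stain with a nuclear dye and matched IgG controls. Count the whole plaque each time. Give every mouse a value for CD68 content and another for double-positive cells as a share of CD68-positive cells.

Check smooth muscle actin overlap as well. Smooth muscle cells can switch on CD68 and lose actin, so even a clean result won't make CD68 a definite macrophage total. Then run your two-group comparison on each measure, using a t-test if its assumptions hold, and report both by name.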